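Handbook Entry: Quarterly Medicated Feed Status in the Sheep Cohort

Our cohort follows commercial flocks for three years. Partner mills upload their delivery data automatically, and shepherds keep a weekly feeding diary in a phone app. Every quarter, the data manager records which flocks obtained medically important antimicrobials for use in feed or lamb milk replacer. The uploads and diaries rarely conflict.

The usual practice is to mark a flock negative when upload and diary both show nothing. However, a bag of premix from the veterinarian never enters a mill's system, and a shepherd may not log a short treatment as feed.

1. Collect prescriptions and dispensing records from all of each flock's veterinarians. This step matters most, because it covers the route both routine sources can miss.
2. Include handwritten and older, still valid prescriptions, because a quarterly export can omit them.
3. Link each prescription to a delivery, a clinic sale or no purchase, because one without a delivery may have been filled at the clinic.
4. Ask shepherds about outbreak treatments mixed into feed or milk, because general prompts may not bring these to mind.
5. Mark a flock positive for any purchase or reported use, because prescriptions have gaps too.
6. Label counts "at least" until clinic records arrive. The shortfall could be about half, but that figure is tentative and may differ in sheep, so measure it by comparing counts before and after linkage.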